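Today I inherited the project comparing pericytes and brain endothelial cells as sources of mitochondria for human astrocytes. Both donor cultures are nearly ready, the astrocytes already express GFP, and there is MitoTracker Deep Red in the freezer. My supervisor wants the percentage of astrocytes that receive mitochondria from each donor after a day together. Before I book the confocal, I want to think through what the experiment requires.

What else could turn an astrocyte far-red? The dye could arrive by itself. If I stain and mix in one session, the donors will still be unloading it however well I rinse, and I might simply rank them by leakiness.

That means the calendar needs an extra day. I'll stain both attached cultures at 100 nM for 20 minutes at 37°C, follow with PBS and five medium washes, and then leave them in fresh, dye-free medium for the same 24 hours. This wait is the part I must not trim. Afterward I'll rinse, detach, wash each pellet twice and plate one donor per astrocyte.

How will I know it was enough? The evidence covers one dye and few cell types, and testing my last rinse would miss later release. Each run therefore gets donors in 0.4 µm inserts for the full day. Astrocytes underneath should be no brighter than with unstained donors, while the labeled donors stay bright.

Inserts won't reveal dye crossing direct contacts. I'll distrust uniformly glowing networks, look for distinct moving organelles, and back up the main conclusion with a genetically encoded mitochondrial label.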